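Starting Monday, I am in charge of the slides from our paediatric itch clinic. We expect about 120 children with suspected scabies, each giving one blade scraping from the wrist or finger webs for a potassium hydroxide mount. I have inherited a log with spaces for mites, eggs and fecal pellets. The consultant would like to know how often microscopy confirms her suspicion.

The natural plan is to search every field and fill in those three spaces. Yet careful searching will not help if I see half a mite or an empty shell and call it debris. Perhaps a third of positive slides hold such remnants with no whole mite or egg, although that estimate has little behind it and needs checking here.

I will add one space for mite fragments, meaning lone legs, pieces with mouthparts, or body pieces that may show only spines or a bristle. Another will take eggshell fragments, meaning joined split halves, single boat-shaped halves, slivers and scraps. After studying reference images, I will read at 100×, photographing slivers and scraps for a colleague to review while we still have the slide.

The consultant will get slides with any accepted finding over slides read, alongside the same fraction using the old three spaces. I will also show how far the result drops if slivers and scraps alone do not qualify. Even then, a negative slide cannot rule out scabies.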